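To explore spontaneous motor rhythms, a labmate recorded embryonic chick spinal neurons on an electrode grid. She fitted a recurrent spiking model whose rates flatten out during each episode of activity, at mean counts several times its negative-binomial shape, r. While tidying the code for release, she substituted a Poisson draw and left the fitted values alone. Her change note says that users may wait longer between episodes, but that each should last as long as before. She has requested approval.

Ask for a revision, because episodes are likely to keep coming often and to linger. The original noise apparently serves mostly to halt them: saturation mutes its peaks, while its clusters of empty bins interrupt self-excitation. The long waits she describes would be expected after a Poisson refit. She should recover the original counts with Poisson(g × mean), taking g independently from Gamma(shape r, scale 1/r) for each electrode and bin. Since evidence is thin and may not extend to spinal cultures, she should also run both versions freely and compare episode lengths and spacing.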